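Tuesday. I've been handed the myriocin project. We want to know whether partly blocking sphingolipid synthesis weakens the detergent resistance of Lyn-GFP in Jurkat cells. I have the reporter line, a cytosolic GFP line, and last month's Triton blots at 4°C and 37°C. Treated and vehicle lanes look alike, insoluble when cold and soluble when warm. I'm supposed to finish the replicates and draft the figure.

Ordinarily I'd repeat those two conditions, but both push the answer toward "no effect." Weak association can survive 4°C, and even strong association fails at 37°C. More replicates won't fix that. I need a temperature between them.

First I'll run vehicle cells at 15, 20 and 25°C, since 20°C is only a lightly supported starting guess. Wherever Lyn-GFP just begins to dissolve becomes my comparison point, locked before I touch treated cells. I must book the controlled block, as drift there could mimic a drug effect.

Then I'll give both groups 10 minutes in equilibrated 1% Triton at that temperature and both extremes. Pellets come down at 1,000 × g for 5 minutes, and supernatants get cleared at 17,000 × g for 10, still at temperature. I'll blot matched shares from three independent cultures per group and run Welch's test on the middle condition's pellet/soluble ratios. Free GFP has to remain soluble.

If myriocin releases reporter only there, I'll call the association weakened and check localization by imaging.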